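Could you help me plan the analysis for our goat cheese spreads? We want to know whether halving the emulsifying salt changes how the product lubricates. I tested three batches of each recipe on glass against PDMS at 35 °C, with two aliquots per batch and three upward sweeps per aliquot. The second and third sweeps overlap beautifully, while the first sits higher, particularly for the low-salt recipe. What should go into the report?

What catches my eye is that the drop after sweep one depends on the recipe. That suggests sliding is breaking your emulsions to different degrees and leaving a lubricating layer of fat. Your overlapping curves may describe that layer, and reporting them could hide the salt effect.

1. Make the first sweeps your main result. At each speed, average the two aliquots within each batch, then give the mean and standard deviation across batches.
2. Summarise the second and third sweeps separately, under shear stability. For every aliquot, divide the fall in peak friction from sweep one to sweep three by the sweep-one peak.
3. Search the raw first sweeps for a dip, perhaps near 0.3–0.5 mm/s. Anything beyond it may reflect changed material.
4. Compare recipes at the boundary peak and at, say, 5 and 50 mm/s. Claims about mouthfeel would need a tasting panel.
5. Check my explanation, because curves alone cannot prove it. Image droplets before and after testing, and run a Newtonian oil on fresh pins. If that drops similarly, condition and clean the pins, then remeasure.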